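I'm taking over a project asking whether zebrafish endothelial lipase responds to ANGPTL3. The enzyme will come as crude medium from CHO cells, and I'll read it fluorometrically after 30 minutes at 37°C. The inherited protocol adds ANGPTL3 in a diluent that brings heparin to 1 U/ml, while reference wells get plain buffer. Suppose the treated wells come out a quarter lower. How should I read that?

Calling that 25% inhibition would ignore the heparin. With crude human enzyme from HEK 293T cells, that dose can speed decay at 37°C while blocking mouse ANGPTL3. For my fish enzyme, both effects are risks to check.

I'll add diluent-only wells, warm them equally long, and calculate 1 − (ANGPTL3 in diluent / diluent only). If that is near zero, heparin might still be masking a response. I'll withhold judgment until I've repeated the comparison with both sides at 0.008 U/ml.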